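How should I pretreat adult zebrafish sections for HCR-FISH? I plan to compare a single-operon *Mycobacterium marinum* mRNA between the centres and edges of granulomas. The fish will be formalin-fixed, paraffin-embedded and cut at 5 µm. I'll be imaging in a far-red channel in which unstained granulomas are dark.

**Best answer:** Autofluorescence is the usual fear, but your dark channel deals with it. The harder problem is that your target sits inside a tough wall, and partly opened cells under-report their contents. In proteomics, an acid treatment that suits other bacteria kills *Staphylococcus aureus* and gives normal protein yields, yet far fewer peptides are identified, possibly because the wall is incompletely broken.

Bright rRNA could mislead you similarly. In *M. tuberculosis*, heat, protease and lysozyme leave the capsule and mycolic acids largely untreated, probably hiding much scarce mRNA. I suspect that your bacilli could look falsely silent too.

Try the outside-in sequence for that species, keeping RNase inhibitor present. Digest with amylase and pullulanase for an hour, then use 1% SDS, proteinase K, achromopeptidase and 0.2 M HCl (2.5 minutes). Follow with the recombinant mycolate esterases TDM hydrolase and lysin B (two hours), lysozyme (one hour), and finally retrieval at 95°C (15 minutes). It is untested in *M. marinum*, and labs' results differ anyway, so compare it with conventional treatment using a reliably expressed mRNA, in both granuloma regions.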